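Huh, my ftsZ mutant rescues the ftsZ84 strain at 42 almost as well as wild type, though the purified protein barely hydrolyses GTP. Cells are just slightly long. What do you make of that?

Most likely your mutant isn't working alone. FtsZ84 is still present at 42, and the two may form mixed filaments that work better than either protein does separately. A leftover ts protein can help, hinder or make no difference, so this needs checking for your pair. Simply raising the amount of FtsZ84 can also restore division, so this rescue doesn't yet show that your mutant is sufficient.

It could be, though. Some FtsZ mutants with very low GTPase activity support division, and slightly long cells would fit slower treadmilling. The purified protein may also understate the activity in cells.

I'd check in this order:

1. Spot dilutions at 30 and 42 on salt-free LB, with empty vector, wild type, your mutant and ftsZ84 on the same plasmid. Salt suppresses ftsZ84, so the empty vector must die. If extra FtsZ84 rescues too, dosage could explain it, so lower induction and match levels by blot.
2. Test the mutant as the only FtsZ, in a depletion strain or a null with a removable wild-type plasmid. This is the deciding experiment. Confirm that the resident FtsZ is gone, and test at both 30 and 42, so heat sensitivity isn't mistaken for dependence on FtsZ84. Compare plating efficiency with wild type, because rare survivors are probably suppressors.
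3. Repeat the GTPase assay at 42 across roughly 2 to 20 µM protein, with pelleting alongside. A raised critical concentration can look like a catalytic defect.

If it works alone, look for twisted septa and slow treadmilling, which would suggest hydrolysis really is slow in cells.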